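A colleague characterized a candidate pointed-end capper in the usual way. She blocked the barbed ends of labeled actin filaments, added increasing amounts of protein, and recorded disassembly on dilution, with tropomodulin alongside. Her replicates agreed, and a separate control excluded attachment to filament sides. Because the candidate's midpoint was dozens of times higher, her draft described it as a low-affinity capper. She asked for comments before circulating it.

The work supports weak protection against subunit loss, but the affinity claim goes beyond it. The side-binding control helps locate the effect without showing that its midpoint measures binding. A capper may shut down addition at roughly a hundredth of the dose that slows disassembly, which would erase the deficit described in the draft.

The essential revision is an elongation series that begins at low nanomolar concentrations. It should continue into the micromolar range and be extended if the midpoint is not enclosed. Her present doses might all give maximal inhibition. For each point, she should incubate the candidate with 0.8 µM F-actin and 8 nM capping protein, introduce 2 µM monomers (8% pyrene-labeled) in polymerization buffer, and determine the initial rate.

The disassembly data can stay if the conditions were suitable. These are 10 µM actin (20% labeled) polymerized with 0.1 µM capping protein, incubated with the candidate, and diluted beneath the critical concentration of about 0.6 µM, with rates taken from single-exponential fits.

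Both assays need a tropomodulin titration and a control lacking the test protein. She should fit the control-normalized rate to r = 1 − A·c/(K + c), in which A is the greatest fractional inhibition and K is the concentration c giving half of it.

Strong inhibition at tens of nanomolar would be too much for sequestration to explain. Even so, she should assess monomer binding by sedimentation velocity and verify unchanged barbed-end elongation by imaging single filaments. Higher doses need a nucleation check, because additional barbed ends would disguise inhibition.

The revised draft should compare the proteins twice, giving an apparent dissociation constant for elongation and a half-maximal inhibitory concentration for disassembly. If only the first is low, she has a potent blocker of growth with little stabilizing power. That outcome is not assured, since the supporting evidence covers one family in vitro. Any claim about true affinity should await a direct binding assay.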